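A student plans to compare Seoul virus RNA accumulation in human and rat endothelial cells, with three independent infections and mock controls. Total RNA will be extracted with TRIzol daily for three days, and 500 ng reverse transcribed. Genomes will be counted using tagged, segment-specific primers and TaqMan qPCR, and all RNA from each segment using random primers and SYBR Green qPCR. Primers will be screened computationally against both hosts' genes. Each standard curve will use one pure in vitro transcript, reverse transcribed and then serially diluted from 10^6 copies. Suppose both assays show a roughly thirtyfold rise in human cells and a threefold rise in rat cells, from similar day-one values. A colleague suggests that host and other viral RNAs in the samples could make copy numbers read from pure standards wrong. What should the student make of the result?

Let's ask what else each ingredient does. Host RNA takes up random primers and reverse transcriptase, so samples may convert less efficiently than a pure transcript. But we load 500 ng every time, a routine amount, and a steady efficiency factor cancels when we divide day three by day one within each cell type. To erase the contrast, that bias would have to shift tenfold over time in one host relative to the other, which is implausible.

Other viral RNAs could compete, or prime one another and blur strand specificity. The tags limit that, and the random-primed assay is meant to count both strands anyway. SYBR Green also lights up off-target products, but we have screened primers and mocks, and the probe-based assay gives the same answer.

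Finally, diluting the standard after reverse transcription means we never test conversion at low copy number. That limits absolute accuracy, but is unlikely to produce the same host difference under two priming methods.

So we accept the result: viral RNA rises about thirtyfold in human cells and threefold in rat cells, roughly a tenfold difference in accumulation. We report copies as transcript-standard equivalents. Spiking transcript into mock RNA before reverse transcription would refine those numbers, but the comparison does not depend on it.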